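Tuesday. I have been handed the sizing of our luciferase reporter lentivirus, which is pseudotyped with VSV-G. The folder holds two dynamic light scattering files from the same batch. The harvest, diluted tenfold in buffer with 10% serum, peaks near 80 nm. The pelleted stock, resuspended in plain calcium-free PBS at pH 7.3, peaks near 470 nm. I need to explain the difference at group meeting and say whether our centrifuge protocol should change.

Before blaming the spin, I should consider serum per virion. When it is scarce, this vector can cluster at 400-500 nm, even without pelleting or calcium. Dilution in PBS won't undo that.

I'll titrate serum up to 10% into several stock dilutions, staying below pH 7.4, and track large-peak intensity divided by free-virus intensity. A fall would suggest dispersal, though serum's own scattering contributes. I'll therefore check that the treated aliquots keep their signal through a 0.2 µm filter. If they do, I'll attribute the difference to reversible self-aggregation.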